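It seems safe to a fly geneticist to assume that a shape defect persisting after cell death is blocked has nothing to do with cell death. However, the blocker DIAP1 can itself make gut stem cells bigger, and nobody knows why. Since large cells have wavier borders, the supposedly persistent defect may merely reflect size.

Mouse testing has a similar trap. Time spent on a turning rod is read as coordination, but includes time spent hanging on and spinning, so animals that let go readily look clumsy. Both scores carry a contribution that nobody set out to measure.

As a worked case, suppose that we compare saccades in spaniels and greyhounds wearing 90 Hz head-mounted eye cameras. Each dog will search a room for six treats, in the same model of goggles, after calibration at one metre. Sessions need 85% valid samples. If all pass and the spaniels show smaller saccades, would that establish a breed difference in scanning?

The comparison assumes that the equipment serves both groups equally, and any inequality that reaches the score will look like biology. Here tracking loss stands where cell size and hanging on stood. Head shape or eyelids might give spaniels more gaps, which could truncate saccades lasting only a few frames and suggest narrower scanning. The mechanism is unproven, so it needs checking in these dogs.

Passing exclusion would not establish the claim, even with most losses below 1%. Plot amplitude against each dog's percent invalid samples and confirm that the breeds overlap, since adjustment otherwise cannot help. Then report the breed effect with and without that percentage as a continuous covariate. Do this even when breed anatomy causes the loss, because hiding a pupil changes the record without necessarily changing the movement. Call the difference robust to loss only if it survives.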